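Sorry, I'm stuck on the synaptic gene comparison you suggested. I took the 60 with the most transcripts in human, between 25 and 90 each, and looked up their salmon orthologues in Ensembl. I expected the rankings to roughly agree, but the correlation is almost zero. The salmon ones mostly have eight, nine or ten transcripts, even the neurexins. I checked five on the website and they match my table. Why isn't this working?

Your lookup is fine. The likeliest problem is a ceiling in the salmon counts, which I should have flagged when suggesting this. Ensembl's Atlantic salmon annotation stops at ten transcripts per gene, at least in release 112. It looks like a technical cap, though that is unconfirmed. Read ten as "ten or more": isoform-rich genes like the neurexins get squeezed together, leaving almost nothing to rank. Human genes also have extensive manual curation and transcript evidence, whereas salmon models are built automatically from much less.

Choosing only the top 60 human genes also weakens any correlation by narrowing the range. And salmon's genome duplications mean that one human gene often has several orthologues, so keep those copies separate rather than summing them.

The quickest check is to export all salmon gene and transcript IDs for your release from BioMart and plot transcripts per gene. Look for a cliff or pile-up at ten, and note what fraction of your genes sit there. Look up the neurexins in NCBI RefSeq too, to see whether they exceed ten.

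If RefSeq gives a wider spread, repeat with it for both species across the whole synaptic list, using Kendall's tau-b for ties. If you stay with Ensembl, run the whole list with the tens tied at the top and again without them, and report whether the conclusion changes. Either way, that still compares annotations. To test the biology, process public long-read brain RNA-seq from both species through one pipeline at equal depth, or compare alternative splice junctions in short reads if that is all you can find. Your present result doesn't tell you whether splicing complexity is conserved.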